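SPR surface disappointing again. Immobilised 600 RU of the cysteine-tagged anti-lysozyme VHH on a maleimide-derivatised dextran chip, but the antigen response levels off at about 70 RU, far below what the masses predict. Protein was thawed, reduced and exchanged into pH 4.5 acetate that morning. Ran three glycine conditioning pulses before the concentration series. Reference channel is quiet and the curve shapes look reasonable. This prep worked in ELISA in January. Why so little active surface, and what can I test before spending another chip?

I would suspect the glycine pulses first, especially if reduction opened the VHH's stabilising disulfide. The masses are similar, so 70 RU means only about 12% activity.

1. Conditioning may have inactivated it. Expose reduced, thiol-capped VHH to the same glycine for the same total time, neutralise, and compare ELISA titrations with unexposed material. A loss supports this, although refolding can hide damage. Next time, inject antigen before any regeneration, or use single-cycle kinetics.

2. Over-reduction may have allowed coupling through core cysteines. Run Ellman's assay after reduction and thorough desalting, expecting one thiol per VHH. If it is higher, try two equivalents of TCEP for 20 minutes at room temperature.

3. Storage or acetate may have damaged the protein. Titrate freshly thawed and acetate-exchanged samples on the same plate, and run SEC if available. January's ELISA could have looked fine with mostly inactive protein. Repurify if needed, and dilute into acetate just before injection.

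On the existing chip, inject saturating lysozyme after a long buffer wash, give one glycine pulse, and repeat. Falling capacity despite a return to baseline implicates glycine.

On a spare flow cell, aim for 150 to 200 RU to limit crowding. If activity stays low, biotinylate the cysteine and capture on streptavidin at neutral pH.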